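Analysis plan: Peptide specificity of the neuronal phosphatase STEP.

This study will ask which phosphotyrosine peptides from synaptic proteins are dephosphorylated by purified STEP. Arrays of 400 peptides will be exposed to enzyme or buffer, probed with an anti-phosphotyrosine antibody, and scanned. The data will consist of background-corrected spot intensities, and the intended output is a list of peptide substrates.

A list drawn straight from faded spots could include peptides STEP never touched, since intensity reflects antibody binding. Sparse evidence from another phosphatase suggests that inactive mutants may also produce hits.

We will therefore run buffer, STEP and equally concentrated catalytic mutant on duplicate slides. Loss, defined as 1 − (treated signal / buffer signal), will face a 70% threshold in all comparisons, including between buffer slides. Reproducible hits confined to active STEP will be reported as candidates. We will designate as substrates only those whose soluble versions yield dephosphorylated product by HPLC.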